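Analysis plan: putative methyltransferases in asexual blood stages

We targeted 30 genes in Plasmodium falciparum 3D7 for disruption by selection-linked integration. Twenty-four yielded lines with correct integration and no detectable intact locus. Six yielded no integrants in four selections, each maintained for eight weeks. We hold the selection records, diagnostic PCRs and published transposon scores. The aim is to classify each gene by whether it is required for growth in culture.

1. The six failures will be recorded as "Undetermined (no integrants recovered)". Construct and locus problems persist across selections, so calling these genes likely essential risks overcounting.

2. We will compare six with 30f, where f is the failure rate among dispensable genes. A provisional one in six predicts five technical failures. That rate rests on thin evidence, so we will check it on known dispensable targets.

3. Assuming essential genes always fail, we will calculate P(essential | failure) = p / [p + (1 − p)f] across plausible essential fractions p. At p = 0.1, it is only 40%.

4. Published, verified knockouts may resolve a gene. Transposon scores and knockdowns will be tabulated separately.

5. Remaining genes will undergo DiCre excision, confirmed by PCR and protein loss where detectable, with growth compared against mock-treated controls for four cycles.

6. "Essential" will require arrested proliferation after verified inactivation, ideally in independent clones. Proliferating mutants will be "Dispensable in vitro", with evidence and growth rates stated. Untested failures will remain outside the essential total.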